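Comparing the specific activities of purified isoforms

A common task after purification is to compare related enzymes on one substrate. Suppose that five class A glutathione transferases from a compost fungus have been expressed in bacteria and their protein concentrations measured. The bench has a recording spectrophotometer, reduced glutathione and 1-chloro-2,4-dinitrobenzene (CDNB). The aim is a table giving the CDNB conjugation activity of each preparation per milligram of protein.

Assay each enzyme with glutathione, subtract the nonenzymatic rate, and treat the mixture lacking glutathione as an ordinary negative control.

That control needs a different reading when fungal class A enzymes are screened on 4-methylumbelliferyl acetate. They can cleave the ester slowly by themselves, and glutathione stimulates some isoforms while making others undetectable. The two conditions must then be scored independently, and inhibition of the glutathione-free reaction can report ligand binding. Here, however, the measured reaction is CDNB conjugation. Glutathione forms part of the product, so omitting it cannot uncover any hidden conjugating activity.

1. Bring 100 mM potassium phosphate, pH 6.5, to 25 °C. Prepare fresh glutathione and a stock of CDNB in ethanol. Wear gloves, because CDNB is a strong skin sensitizer.

2. Make up 1 mL reactions containing 1 mM glutathione and 1 mM CDNB. Keep ethanol constant and below 5%.

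3. Add enzyme, mix, and record absorbance at 340 nm for three to five minutes. Run each preparation in triplicate.

4. Record a blank with both substrates but no enzyme, since they react spontaneously. Also run enzyme and CDNB without glutathione, which should give an essentially flat trace.

5. Fit the initial linear part of each complete reaction and subtract the slope of the enzyme-free blank.

6. Divide the net absorbance change per minute by 9.6 mM⁻¹ cm⁻¹ and by the path length in centimetres. Multiply by the reaction volume in millilitres and divide by the milligrams of protein added. The result is in µmol per minute per milligram.

7. Repeat with half as much enzyme and confirm that the net rate halves.

Report the mean and spread for each isoform. Where the rate cannot be distinguished from the blank, enter "not detected with CDNB", since the protein may still act on other substrates.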